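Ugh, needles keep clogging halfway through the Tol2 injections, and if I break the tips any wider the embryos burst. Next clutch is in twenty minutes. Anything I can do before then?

Spin the injection mix hard and load fresh needles from the top of it. Clogging partway through is usually fine debris working down to the tip, or yolk and dried mix building up on it.

- Start the spin now, at full speed for 5 to 10 minutes, cold if possible. Move the upper two thirds to a clean RNase-free tube on ice without touching the bottom. Spin with the phenol red already added, since it can carry particles too.
- While it spins, get three or four needles ready. Backload 2 to 3 µl each and keep the spares unbroken in a covered dish with a damp tissue.
- Go back to your usual fine tip, broken at a slight angle so it enters easily. Calibrate in oil to about 1 nl for zebrafish, a drop roughly 125 µm across, adjusting pressure and pulse time to get the volume.
- Set just enough back pressure that medium and yolk can't creep in. If the red fades at the tip, turn it up slightly.
- Keep the tip in medium or oil whenever you pause, because it dries quickly in air. Aim for the cell at the one-cell stage, crossing as little yolk as you can.

If the drop starts shrinking, fire the clear function in the medium away from the embryos, or gently wipe the tip through the agarose. If two tries don't fix it, swap needles and recalibrate. If your pairs are still behind dividers, release them a few at a time so a blockage doesn't cost you the whole one-cell window.

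Should fresh needles still clog, the mix may be too concentrated or dirty. Around 25 ng/µl each of plasmid and transposase mRNA is usual, so dilute with RNase-free water if you're well above that. Otherwise, get through today on spares, then repurify the plasmid with an extra wash and filter the phenol red before next time.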